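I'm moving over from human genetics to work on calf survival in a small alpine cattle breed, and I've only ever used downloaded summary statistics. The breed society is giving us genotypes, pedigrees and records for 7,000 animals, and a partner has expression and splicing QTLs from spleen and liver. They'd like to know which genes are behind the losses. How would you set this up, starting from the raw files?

I'd run a mixed model GWAS alongside a recessive haplotype scan, then use the QTLs to interpret the hits. In a small breed, losses can come from recessive alleles spread by popular sires, which an additive GWAS can miss.

1. Ask whether dead calves were genotyped. If not, rely on missing homozygotes and on parents' progeny survival.
2. Define deaths at 0 to 2, 3 to 30 and 31 to 180 days, treating sales and slaughter as censored.
3. Put genotypes and QTLs on the same ARS-UCD assembly and align alleles. In PLINK, require 95% call rates and check parentage. Go easy on Hardy-Weinberg filtering, which can discard lethal signals.
4. Phase and impute with Beagle, using a sequence reference containing related breeds.
5. Fit GMMAT or SAIGE for binary survival, accounting for relatedness, sex, dam parity, herd, year and season. PCs alone cannot handle cattle families. If dead calves were genotyped, also test both recessive codings (1/0/0 and 0/0/1) where homozygotes exceed 0.5%, keeping each variant's smaller P and checking for inflation. For deregressed breeding values, use a weighted linear mixed model.
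6. Scan haplotypes for homozygote deficits, then check mortality in carrier by carrier matings.
7. Run coloc with the full expression and splicing summary statistics, using your own LD for fine-mapping. H4 above 0.8 is useful support. Where recessive peaks are stronger, give coloc those statistics, since an allele can alter splicing additively yet harm only homozygotes. This is approximate, so confirm that conditioning on the colocalized variant removes the peak.

Tell the society to expect candidate regions first, since LD can span megabases. Have them bank ear tissue from every dead calf now, because sequencing a few affected calves may reveal a coding variant that the QTLs miss.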